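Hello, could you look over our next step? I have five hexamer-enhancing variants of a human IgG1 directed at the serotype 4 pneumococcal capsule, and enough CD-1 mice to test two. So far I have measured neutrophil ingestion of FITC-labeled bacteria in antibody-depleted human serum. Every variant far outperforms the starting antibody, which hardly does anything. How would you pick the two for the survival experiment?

Your starting antibody may perform much better with mouse complement and even protect the animals, so those margins could mislead you.

1. Retitrate all six antibodies using human neutrophils and CD-1 serum. Just 2.5% should suffice. Keep the human serum series alongside.
2. Test each antibody in heated portions of both sera (56°C, 30 minutes) to verify complement dependence.
3. Select from the raw mouse curves, preferring variants active in both sera.
4. Reserve mice for the starting antibody at equal and tripled doses, because evidence for this species effect is limited to one antibody family.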